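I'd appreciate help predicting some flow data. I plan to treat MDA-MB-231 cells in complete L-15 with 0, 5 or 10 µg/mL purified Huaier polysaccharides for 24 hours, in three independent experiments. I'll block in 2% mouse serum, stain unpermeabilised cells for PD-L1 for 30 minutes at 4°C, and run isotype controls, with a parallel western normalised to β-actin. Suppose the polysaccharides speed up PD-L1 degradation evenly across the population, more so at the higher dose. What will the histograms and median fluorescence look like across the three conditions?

I first check whether 24 hours is long enough. Mature PD-L1 has a half-life of very roughly 16 hours. With synthesis unchanged, speeding its removal 1.5-fold would leave about 75% after a day, and doubling it would leave about 55%. Surface protein exchanges with internal pools within hours, so it should follow.

Could the stain hide that fall? MDA-MB-231 cells express abundant PD-L1, perhaps 100,000 copies each, giving about 10¹¹ sites per million cells. A typical half microgram of antibody supplies about 2 × 10¹² molecules, so antibody stays in excess and signal should track antigen. Staining at 4°C largely stops internalisation.

I also wonder about toxicity, but 5–10 µg/mL is a low dose for a polysaccharide, and osmotically negligible. Moving the median substantially would require injury to much of the population, which should show as detachment and altered scatter. I think that unlikely, and a viability dye would exclude dead cells.

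I therefore expect a single peak in each condition, moving progressively left with dose and keeping roughly the same width on a log axis, with no separate negative population. Median fluorescence should be highest untreated, intermediate at 5 µg/mL and lowest at 10 µg/mL. My illustrative rates give about 100%, 75% and 55% after background subtraction, though the actual sizes depend on the acceleration. The isotype peaks should stay put, and percent positive may barely change because even a halved signal should remain above them. The western should show the same ordering relative to β-actin.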